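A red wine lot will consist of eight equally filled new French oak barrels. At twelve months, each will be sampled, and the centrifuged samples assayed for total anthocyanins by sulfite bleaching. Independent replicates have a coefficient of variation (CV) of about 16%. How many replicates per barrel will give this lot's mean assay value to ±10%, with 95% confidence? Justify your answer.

Model answer: Haze could distort the absorbances, but centrifuging deals with that. The assay also takes one reading from another, and a small remainder exaggerates changes in either. This is probably one reason why year-old barrels can show anthocyanin CVs of 30–50%, so that estimating a cellar's mean may take dozens.

For that spread to create sampling error, however, the measured barrels must stand in for unmeasured ones. These eight are the entire lot. They may differ greatly, but all enter the average with their proper weight, leaving only assay noise to limit precision.

Single determinations give a standard error of 16/√8, or 5.7%, and an interval wider than ±10%. Duplicates give 16/√16, or 4%. With t = 2.31 for eight within-barrel degrees of freedom, that is about ±9%. Assay each barrel in duplicate and average the sixteen results.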